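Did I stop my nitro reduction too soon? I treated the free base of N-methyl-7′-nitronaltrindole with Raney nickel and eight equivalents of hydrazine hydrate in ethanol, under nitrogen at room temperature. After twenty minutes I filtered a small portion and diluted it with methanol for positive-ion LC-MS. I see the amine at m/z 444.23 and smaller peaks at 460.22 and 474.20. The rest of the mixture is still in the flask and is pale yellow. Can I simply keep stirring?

Yes, keep stirring. The ion at 474.20 fits your nitro starting material, and 460.22 is 16 above the amine, as expected for the hydroxylamine intermediate. Together with the remaining color, they point to an unfinished reduction.

A heavier byproduct deserves a different suspicion when a phenolic morphinan has been hydrogenated over Pd/C in HCl buffer. Those conditions can give a chlorinated amine, 34 Da above the target, with a roughly 3:1 isotope pair. Your flask contains a free base, nickel, hydrazine hydrate and ethanol, so there is no chlorine source and no reason to pursue that explanation or change methods.

This reduction usually needs about an hour. Stir vigorously so that the nickel stays suspended, and leave a route for gas to escape. Sample again when the yellow has faded, and confirm that both smaller peaks have gone. If conversion stalls, add another small portion of wet catalyst.

Then filter through Celite and wash with ethanol, methanol and hot methanol. Keep the cake wet throughout, because it can ignite when dry. If the crude is clean, carry it forward.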